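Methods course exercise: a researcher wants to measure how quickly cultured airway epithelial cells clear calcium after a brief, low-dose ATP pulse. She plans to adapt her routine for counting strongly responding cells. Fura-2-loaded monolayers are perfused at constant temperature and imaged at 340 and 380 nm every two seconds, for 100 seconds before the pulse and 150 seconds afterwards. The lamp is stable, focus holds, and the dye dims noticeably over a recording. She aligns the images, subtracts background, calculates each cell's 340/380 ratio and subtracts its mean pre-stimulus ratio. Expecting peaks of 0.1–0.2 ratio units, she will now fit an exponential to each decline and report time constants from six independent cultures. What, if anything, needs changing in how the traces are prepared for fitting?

Let's see what the fit needs that counting didn't. A strong responder clears a threshold even if the baseline wanders a little, but a time constant depends heavily on where the tail seems to be heading.

Movement and background are dealt with, and the lamp, focus and temperature are steady. Sampling every two seconds should be adequate for declines over tens of seconds. The ratio isn't strictly linear in calcium, but over such a small excursion it should be close.

That leaves the dimming. It's tempting to say the ratio cancels it, and it would if both channels lost the same fraction. But does fura-2 have to fade that way? Bleaching can leave products that still fluoresce but respond differently to calcium, and leakage shifts the balance between cytosolic and trapped dye. So the ratio can drift at constant calcium, and subtracting the pre-stimulus mean removes only the offset, leaving any slope.

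Would that be big enough to matter? Suppose the ratio drifts by just 0.01 per minute. That makes 0.025 over the recovery, or about an eighth to a quarter of her expected peak. With a true time constant of 30 seconds, the real signal is down to 0.005–0.01 after 90 seconds, already smaller than the accumulated drift. Upward drift would look like slow clearance and downward drift like fast clearance. A constant offset in the fit can't absorb a slope, and six cultures imaged alike would share the bias.

We don't know her actual drift, but she has 100 seconds of baseline, or 50 points per cell, from which to estimate it. The tail is a poor place for that estimate, because it contains the recovery she wants to measure.

So I'd replace the mean subtraction. She should fit a line to each cell's pre-stimulus ratio, extend it through the recording and subtract it before fitting the exponential. Since that extrapolates for 150 seconds, she should also confirm that vehicle-pulse recordings, imaged and corrected identically, stay flat to the end.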